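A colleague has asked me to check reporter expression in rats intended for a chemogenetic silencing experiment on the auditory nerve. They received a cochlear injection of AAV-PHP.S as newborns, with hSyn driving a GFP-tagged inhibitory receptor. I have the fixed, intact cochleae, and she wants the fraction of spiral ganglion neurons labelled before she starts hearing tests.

Neonatal cochlear delivery of PHP.S with hSyn catches my eye, because in gerbils it can label most inner hair cells too. Whether rats behave likewise is uncertain, but it would complicate her silencing experiment. Thin mid-modiolar sections sample too few hair cells to check. I'll decalcify and cut roughly 220 µm slices perpendicular to the modiolus, keeping hair cell rows together with their neurons. Then I'll stain for GFP, calretinin and parvalbumin, confirm that the markers work in rat, and give her the labelled fraction of both cell types in each turn.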